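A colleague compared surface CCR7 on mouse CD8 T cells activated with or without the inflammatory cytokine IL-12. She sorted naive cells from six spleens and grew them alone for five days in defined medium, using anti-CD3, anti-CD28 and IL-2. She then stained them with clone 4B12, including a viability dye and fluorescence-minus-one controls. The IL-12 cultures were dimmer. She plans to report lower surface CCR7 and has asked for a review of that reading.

Her reading is reasonable, and direct staining suits this experiment.

Dim 4B12 staining becomes ambiguous when groups come from surroundings with different chemokine levels, such as inflamed and resting lymph nodes. Bound CCL19 can then hinder the antibody while the receptor remains on the surface, which calls for comparing briefly acid-washed aliquots with mock-washed ones. Support for that effect is limited and mixed, and anyone working with such tissue can check it by loading control cells with CCL19 on ice.

These T cells, however, spent five days alone in defined medium. No CCR7 ligand was supplied, and sorting removed the stromal and dendritic cells that ordinarily provide it. An acid wash would add a risk of damage with no bound ligand to remove. She should finish the analysis as usual.

1. Confirm that both conditions had the same antibody concentration, cell number, staining time, temperature and instrument settings.
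2. Gate live, single CD8 T cells consistently, and check compensation and viability in each condition.
3. Subtract each condition's fluorescence-minus-one median from its stained median, since activation can change cell size and autofluorescence.
4. Inspect the histograms. If there are distinct bright and dim populations, report their proportions as well, because a median alone would hide that structure.
5. Compare the two conditions within each donor mouse. Average any replicate wells first, so that the animal remains the unit of analysis.
6. Plot the paired values and report the difference with its confidence interval.

If the difference holds across donors, she can state that cells activated with IL-12 have lower surface CCR7 under these culture conditions.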